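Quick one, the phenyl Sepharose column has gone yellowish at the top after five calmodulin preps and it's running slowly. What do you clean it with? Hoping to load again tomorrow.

Use sodium hydroxide, since the yellow is probably precipitated protein and lipid. Rinse with 3 column volumes of 5 mM EDTA and then water, so leftover calcium doesn't precipitate. Run 3 to 4 volumes of 0.5 to 1 M NaOH slowly over about an hour, in reverse if possible, then wash with water until the pH is near neutral.

If colour remains, follow with 3 to 4 volumes of 30% isopropanol at low flow and 5 of water. Equilibrate with 5 to 10 volumes of calcium loading buffer, check the outlet pH, and you can load tomorrow.

If it's still slow, replace the top frit and the discoloured resin, or repack. Spin and filter tomorrow's sample at 0.45 µm after adding calcium, which often brings down more material.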